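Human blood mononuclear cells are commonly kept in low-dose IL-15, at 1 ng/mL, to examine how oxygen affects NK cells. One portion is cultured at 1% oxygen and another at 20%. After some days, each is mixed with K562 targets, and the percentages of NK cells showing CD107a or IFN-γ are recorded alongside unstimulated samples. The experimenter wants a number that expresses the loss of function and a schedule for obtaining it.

A longer exposure seems likely to give a larger effect, but that assumes the control stands still.

Start with the observed response, which is the stimulated minus the unstimulated percentage after a five-hour challenge at the culture's own oxygen level. This is an average over generations. If f(k) is the fraction of NK cells that have divided k times and r(k) is their net response, then response = Σ f(k) × r(k).

Hypoxic cells barely divide, so their response is approximately that of their undivided cells, h. Normoxic cells spread across generations. Each donor's ratio is therefore approximately h / Σ f(k) × r(k), with the whole sum taken in the normoxic arm.

Early on, most control cells are undivided, so the ratio is near h/r(0) and reveals suppression. Later, the weight shifts to higher generations, which produce less IFN-γ. The denominator falls, and the ratio can pass 1 without h improving. This plausibly explains the day 7 reversal. CD107a also equalizes by then, although divided cells still degranulate substantially, so the model explains that less well.

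The procedure follows from this.

1. Measure suppression of these markers on day 3 in whole PBMCs. Enriched NK cultures show little deficit against K562 on either day.
2. Report each arm's response with the ratio, so that a sinking denominator is visible.
3. Add a division-tracking dye before seeding, and pilot days 3 and 7 in a few donors. If hypoxic IFN-γ is higher, compare matching generations. A reduced gap supports the model.
4. Assess cytotoxicity by target death, which appears nowhere in this formula. Killing remains impaired on day 7, so that day suits killing and proliferation assays.

The evidence is thin and supports directions only. Confirm them in your equipment, especially if it is pressurized, and establish the timing afresh for antibody-coated targets, high-dose IL-15 or feeder-expanded cells.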